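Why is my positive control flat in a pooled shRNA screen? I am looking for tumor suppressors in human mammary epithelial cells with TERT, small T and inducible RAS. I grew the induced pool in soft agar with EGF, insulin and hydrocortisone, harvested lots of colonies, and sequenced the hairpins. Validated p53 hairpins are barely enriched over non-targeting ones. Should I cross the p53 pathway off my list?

Crossing it off could turn a false negative into a conclusion. Constant EGF, insulin and hydrocortisone can let p53-intact cells make colonies too, so p53 hairpins gain little ground. Wash the cells, plate with RAS induced, and exclude all three supplements from the agar and overlay for three days. Then resume complete feeding with inducer. This should suppress background colonies and let p53 hairpins enrich. Evidence is limited to one cell system, so first try control and p53 hairpins under both schedules. Bear in mind that hits may also reflect tolerance of deprivation.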